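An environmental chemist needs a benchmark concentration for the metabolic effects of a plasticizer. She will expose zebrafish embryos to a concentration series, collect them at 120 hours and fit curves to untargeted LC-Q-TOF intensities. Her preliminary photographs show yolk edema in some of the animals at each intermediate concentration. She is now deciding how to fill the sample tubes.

One larva this age can already yield as many filtered features as ten on a sensitive Q-TOF. Mixing therefore mainly averages. If a fraction p of similarly sized larvae shifts by d, their pool shifts by p × d. A few strong responders then look like many weak ones, and her curve confounds the two.

To separate p from d, she should extract each scored larva alone in 500 µL of 80% isopropanol, pooling only for quality control. Because laboratories disagree on coverage, she should first compare one, two and ten larvae.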